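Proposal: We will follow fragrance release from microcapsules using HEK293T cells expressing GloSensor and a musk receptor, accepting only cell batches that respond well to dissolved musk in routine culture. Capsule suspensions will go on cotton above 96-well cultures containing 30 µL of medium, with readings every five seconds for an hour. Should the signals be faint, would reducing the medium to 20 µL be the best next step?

Review: Poor receptor expression would be the usual suspect, but your batch test covers that.

The fallback, though, improves access to a biosensor by shrinking its habitat. Such changes can backfire, since faster arrival is of little use to cells that have become less able to report it.

Here the musk would cross less medium, while the cells would probably face more drying, osmotic stress or substrate shortage. A still fainter trace could persuade you that working capsules release nothing.

Please reverse the adjustment. Shallower medium reduces the vapor response in this assay, even for musks, and 20 µL retains only about a third of the 50 µL peak. Make 50 µL the starting condition for capsules and controls. If signals remain faint, test 60 and 70 µL, provided that the cotton stays clear, although a further gain is unproven. Compare peaks after subtracting same-volume blanks, then adopt a single volume for all formulations.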